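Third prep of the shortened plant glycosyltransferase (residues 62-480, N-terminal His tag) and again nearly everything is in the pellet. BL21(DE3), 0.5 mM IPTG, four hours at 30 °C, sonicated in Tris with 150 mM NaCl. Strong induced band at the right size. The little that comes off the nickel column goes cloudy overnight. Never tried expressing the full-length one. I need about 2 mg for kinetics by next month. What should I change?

Check the boundary first, because starting at 62 may cut into the fold. Look at the AlphaFold model and a transmembrane prediction. If this is a cytosolic UGT, which is plausible at about 480 residues, you have removed part of the first Rossmann domain, and changing induction is unlikely to help. Express full length instead. If residues 1-61 are a membrane anchor and stem, the truncation is sensible, but a Golgi enzyme may need disulfides or glycosylation.

This week, compare full length (unless it has an anchor), your current construct and an MBP fusion in 50 mL cultures. Induce at OD600 0.6 with 0.1 mM IPTG and grow overnight at 16-18 °C. Use SHuffle cells if you expect disulfides. Compare soluble fractions and assay activity, since MBP can keep misfolded protein in solution, then scale the winner to 2-4 L.

Purify in 50 mM HEPES pH 7.5, 300 mM NaCl and 10% glycerol, adding 0.5 mM TCEP for a cytosolic enzyme. Remove imidazole straight away, ideally by SEC, keep the protein near 1 mg/mL and flash freeze aliquots that day.

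For a Golgi enzyme, start secreted expression in HEK293 or Pichia in parallel, given your deadline. An active MBP fusion is usually fine for kinetics uncleaved, and you may need well under 2 mg.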